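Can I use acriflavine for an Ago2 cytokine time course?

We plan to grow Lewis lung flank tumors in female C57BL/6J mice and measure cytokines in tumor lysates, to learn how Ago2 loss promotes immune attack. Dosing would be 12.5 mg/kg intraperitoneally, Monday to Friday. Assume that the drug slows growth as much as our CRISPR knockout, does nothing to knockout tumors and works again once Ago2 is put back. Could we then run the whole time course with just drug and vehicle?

Those controls would show that the growth effect depends on Ago2 in the tumor cells. They would not show that the immune system produces it.

In this very model, acriflavine passes them and still parts ways with the knockout. Deletion gives about three times as many leukocytes by roughly day 17 after implantation, while the drug leaves about half as many by its fifth day. Take away T and B cells and the knockout's benefit vanishes, but acriflavine still halves growth through an unidentified route. Your cytokines could therefore reflect something quite different from the response to Ago2 loss.

Not every lab gets the same result, so test it before you drop the knockout arm.

1. Set up vehicle-treated, acriflavine-treated and knockout tumors on one implantation date, using your intended dosing schedule.

2. Take tumors from every arm around treatment day five. Take the rest together about 17 days after implantation. Comparing early drug samples only with late knockout samples would confound treatment with timing.

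3. Record the mass of tissue you digest, stain for viability and CD45, and obtain an absolute count. Cells per milligram equals live CD45+ cells in the whole digest divided by milligrams digested.

4. Run growth curves in both ordinary C57BL/6J and Rag2-deficient mice. Within each host, compare drug with vehicle and knockout with wild type.

5. Ask whether the two interventions push leukocytes the same way, and whether both lose their benefit in the Rag2-deficient mice.

Don't skip the counts because the mice look well, as steady weight does not rule out immune suppression. The drug might harm immune cells, or treated tumors might attract fewer of them, but you can decide without resolving that.

If both answers in step 5 are yes, run your two-arm time course. If either is no, measure the cytokines in knockout and wild-type tumors.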